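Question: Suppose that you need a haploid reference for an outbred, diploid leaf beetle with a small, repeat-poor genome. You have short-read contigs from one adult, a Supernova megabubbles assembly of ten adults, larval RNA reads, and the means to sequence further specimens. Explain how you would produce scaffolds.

Model answer: Misjoins at repeats are the familiar concern, but this genome has few repeats. More relevant is that one available input records rival versions of single locations. Any procedure that imports from such a record risks turning versions into additional locations. Here the two haplotypes in the megabubbles export could become separate loci, suggesting gene duplications that the beetle lacks.

In a weevil pipeline, a guide of this kind can falsely duplicate most complete BUSCOs despite clean starting contigs. For another beetle or scaffolder this is a suspicion, settled by running BUSCO on the inputs and the output.

I would sequence one specimen and use one of its two pseudohap2 files as the guide. As allelic copies can persist in that file too, I would first inspect BUSCO duplication, search for half-depth regions, and test whether its length exceeds the specimen's k-mer estimate. Given evidence of such copies, I would run Purge Haplotigs and inspect it afresh, scaffolding only afterwards.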